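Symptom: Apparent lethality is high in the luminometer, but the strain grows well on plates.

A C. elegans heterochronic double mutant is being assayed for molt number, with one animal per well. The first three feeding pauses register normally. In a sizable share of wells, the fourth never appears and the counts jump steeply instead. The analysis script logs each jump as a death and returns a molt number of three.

Possible cause: The animal entered another molt but could not shed its pharyngeal lining. This can happen in liquid even when the strain molts normally on agar. Vulval bursting also raises counts, but is more plausible after a finished final dip.

Action: Halt a run after the jumps and remove the animals, keeping each paired with its trace. Include wells of the same genotype that behaved normally. Rechecking the stock plates cannot exclude the defect. Mount the recovered worms for DIC microscopy and score these features.

- Old cuticle held at the mouth plug, with or without a partly extracted pharynx, shows failed shedding.
- Tissue pushed out through the vulva shows bursting.
- Advanced embryos inside the mother suggest that she outlived the jump. They may be retained through starvation and do not prove a vulval fault.

Reporting: For confirmed shedding failures, remove the automatic death call and list a fourth, unsuccessful molt separately from the three completed ones. State the culture conditions.

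Limit: This interpretation comes from endpoint imaging of lin-28; lin-46 animals, so verify the anatomy in your strain.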